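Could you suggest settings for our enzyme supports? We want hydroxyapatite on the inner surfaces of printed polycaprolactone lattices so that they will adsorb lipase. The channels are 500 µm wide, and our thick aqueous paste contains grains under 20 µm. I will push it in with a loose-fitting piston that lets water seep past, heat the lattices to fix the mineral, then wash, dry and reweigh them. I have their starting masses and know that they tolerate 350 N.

Mass gain comes from grains carried inside while the paste still flows. Slow pressing probably squeezes the water out first, stranding them outside even very wide channels. A routine 1–5 mm/min can therefore reach 350 N and leave little coating.

Drive the piston at 100–200 mm/min in displacement control straight to 350 N, then stop. If a spare overshoots, lower the trigger and keep the speed.

The evidence is preliminary and comes from another material, so vary speed with force and heating fixed, and work where mass gain levels off.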